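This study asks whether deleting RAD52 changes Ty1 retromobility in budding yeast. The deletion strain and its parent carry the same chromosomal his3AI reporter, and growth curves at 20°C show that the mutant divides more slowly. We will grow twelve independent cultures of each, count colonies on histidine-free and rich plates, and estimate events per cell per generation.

The conventional choice would be to saturate every culture and apply a fluctuation estimator. However, His+ frequency does not keep a stable tally of past events. Apparent rates can be around sixfold lower in early stationary phase than in mid-exponential phase, and the reduction need not be equal between strains.

We will therefore proceed as follows.

1. Starters grown at 30°C will be diluted to 5,000 cells/mL and moved to 20°C.
2. Each strain will be harvested on its own schedule at 10⁷ cells/mL, provided its growth curve is clearly exponential there.
3. Cells will be plated at once, because further doublings at 30°C lower the His+ fraction.
4. We will verify that g = log2(final viable density / initial viable density) is near eleven for both strains.
5. We will report dilution-corrected frequencies and label fluctuation estimates as apparent rates, stating phase and g.

The size of the bias in our background is unknown, so we will repeat the comparison at a second exponential density before attributing any difference to RAD52.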